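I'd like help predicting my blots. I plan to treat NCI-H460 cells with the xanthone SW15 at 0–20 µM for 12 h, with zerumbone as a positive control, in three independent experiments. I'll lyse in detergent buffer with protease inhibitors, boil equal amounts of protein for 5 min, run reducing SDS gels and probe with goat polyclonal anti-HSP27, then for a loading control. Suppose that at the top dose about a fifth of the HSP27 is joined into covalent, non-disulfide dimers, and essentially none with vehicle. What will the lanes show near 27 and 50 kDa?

I first want to know whether the dimer survives preparation. Detergent and SDS disperse HSP27's noncovalent oligomers, and the reducing agent breaks its native disulfide dimer, leaving only other covalent links. Could heat and excess thiol undo those too? Some Michael adducts are reversible, which is conceivable for zerumbone, but erasing the band would require most links to break within five minutes. I have no specific reason to expect that of the SW15 product. Protease inhibitors might add small adducts, but they would neither join nor separate subunits.

Could handling create dimers instead? Leftover compound might react in the lysate, but rinsing and dilution lower its concentration, and a short, cold lysis offers little opportunity compared with twelve hours at 37°C.

Then I consider what else could appear near 50 kDa. An anti-goat secondary can recognize bovine IgG from residual serum, milk or BSA. Serum heavy chain would run in that region, but it should be scarce after rinsing and equally present with vehicle, while IgG in the blocker would give diffuse background. There is no immunoprecipitation to contribute abundant heavy chain. Tubulin could overlap the dimer, but the loading control is probed afterwards, so it cannot confuse the first image. The membrane should retain both species well, and a polyclonal antibody is unlikely to lose all its epitopes to one crosslink.

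I therefore expect vehicle lanes to show a strong 27 kDa band and essentially nothing near 50 kDa. With SW15, a band at roughly 50–55 kDa should appear and probably strengthen with dose, and zerumbone should give a similar band. At 20 µM, the monomer will still dominate at about 80% of the HSP27 signal, making the dimer roughly a quarter as intense, subject to transfer and antibody efficiency. The modest monomer loss may be hard to see, especially in a saturated exposure.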